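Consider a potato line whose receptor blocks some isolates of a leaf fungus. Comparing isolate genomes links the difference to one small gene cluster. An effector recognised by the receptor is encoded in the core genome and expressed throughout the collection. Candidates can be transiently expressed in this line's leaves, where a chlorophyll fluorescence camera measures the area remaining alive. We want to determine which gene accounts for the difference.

Suppose death requires receptor, trigger and no active suppressor. If the trigger never varies, mapping can find only the suppressor. Testing that gene with receptor alone leaves living area at baseline, B, revealing nothing.

Therefore, alongside those pairings, supply a fixed trigger dose, lowering living area to D, and add each candidate allele, giving S. The loss is B − D and the recovery is S − D, so fractional rescue is (S − D)/(B − D). Suppression predicts rescue by the colonising allele only, with neither allele altering B.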